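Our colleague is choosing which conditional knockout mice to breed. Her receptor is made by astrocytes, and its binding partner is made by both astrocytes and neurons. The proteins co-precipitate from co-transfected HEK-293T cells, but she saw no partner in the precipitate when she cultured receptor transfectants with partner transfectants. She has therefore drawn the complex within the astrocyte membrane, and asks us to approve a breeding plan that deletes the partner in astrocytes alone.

Most people would start by choosing an astrocyte driver, but neurons have not been excluded. The receptor may capture a neighbour's partner only when its own cell also makes partner, as astrocytes do. Before breeding, mix cells expressing receptor plus V5-tagged partner with cells expressing HA-tagged partner. Precipitate the receptor and probe for HA. Signal above no-receptor, no-HA and pooled-lysate controls would justify keeping a neuronal deletion in the plan, without proving physiological importance. Evidence for such dependence is limited, so run her original mix alongside to check for it.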